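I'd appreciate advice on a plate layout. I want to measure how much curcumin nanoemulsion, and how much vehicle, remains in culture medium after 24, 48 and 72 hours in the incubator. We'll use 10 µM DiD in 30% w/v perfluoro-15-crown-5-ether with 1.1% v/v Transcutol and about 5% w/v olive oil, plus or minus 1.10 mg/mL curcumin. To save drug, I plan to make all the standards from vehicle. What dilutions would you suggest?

Use undiluted, 1:2, 1:4, 1:8 and 1:16, but run both formulations before settling on vehicle standards. Your DiD emulsion can fluoresce less when it carries curcumin, however safe the peak separation looks, so a vehicle curve could understate its concentration. DiR keeps comparable brightness in that recipe. I'd treat this as preliminary, and I can't promise it carries over to medium.

Make duplicate or triplicate batches with and without curcumin for each dye you might use. Prepare them on one day, with one stock per dye, and match their composition and storage. Read the dilutions in water on a single plate, checking that loaded over vehicle comes to 1 within batch variability. Then confirm that in your medium.

Also compare aliquots at 37 °C and 4 °C at each time point. Both dyes fade over three warm days, which would look like disappearing emulsion.

If your reader reaches 750/780 nm, switch to DiR and share a curve once the signals agree. If you're confined to DiD and they disagree, start with one curve per formulation.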